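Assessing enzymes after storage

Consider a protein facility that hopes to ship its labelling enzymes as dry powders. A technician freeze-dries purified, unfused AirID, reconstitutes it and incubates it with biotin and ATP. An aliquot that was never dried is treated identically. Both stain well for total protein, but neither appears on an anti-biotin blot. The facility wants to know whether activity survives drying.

The only protein in either tube is unfused AirID. Although its bait fusions can acquire biotin, the free enzyme lacks the detectable self-labelling of BioID and TurboID, so these blanks say nothing about storage damage.

Add a differently sized AviTag substrate to equal amounts of each sample, supply biotin and ATP, and include a tube without enzyme. Compare biotin signals at the substrate's position over several incubation times. Labelling above the control shows that catalysis survived. Demonstrating proximity labelling additionally requires a bait fusion and its known partner.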